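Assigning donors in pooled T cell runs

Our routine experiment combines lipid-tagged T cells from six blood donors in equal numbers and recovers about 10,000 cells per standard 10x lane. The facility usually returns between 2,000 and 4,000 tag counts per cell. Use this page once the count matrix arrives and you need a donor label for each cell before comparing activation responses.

1. Call donors with demux_tags or deMULTIplex2. Both tolerate our depth, whereas HTODemux and GMM-Demux can mistake progressively more singlets for doublets as counts rise.
2. Expect about 7% called doublets, because loading predicts 8% overall and five sixths involve different donors. A large excess suggests good cells are being discarded.
3. Investigate doublet shortfalls and numerous unassigned cells too. Lowering the hashedDrops threshold or using hashSolo can admit doublets, and default hashedDrops can reject singlets.
4. Request further reads only for sparse or noisy libraries, since about 100 counts per cell generally suffices.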